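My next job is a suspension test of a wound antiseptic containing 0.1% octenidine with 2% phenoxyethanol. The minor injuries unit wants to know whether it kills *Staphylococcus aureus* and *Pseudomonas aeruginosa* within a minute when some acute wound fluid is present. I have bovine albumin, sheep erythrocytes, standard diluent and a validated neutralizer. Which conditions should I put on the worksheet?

I should use the ordinary EN 13727 clean and dirty loads, with the bacteria in standard diluent.

When would those mislead me? The trouble comes with dilute chlorine rinses. For hypochlorite labelled <0.08%, low albumin exaggerates killing by several log10 compared with equally diluted acute exudate, and albumin with erythrocytes errs the other way. For such a bottle I would suspend the cells in peptone broth and add low albumin.

This bottle, though, holds octenidine with phenoxyethanol. At these concentrations it kills both species completely within one minute under either standard load, and does the same in exudate at the same dilution. An extra broth arm would not change what I tell the unit.

My stocks will be 0.3% albumin for clean conditions and 3% albumin plus 3% erythrocytes for dirty conditions. I'll hold one volume of each with one volume of suspension for two minutes, add eight volumes of antiseptic, neutralize at one minute and count survivors. Those two conditions go on the worksheet.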